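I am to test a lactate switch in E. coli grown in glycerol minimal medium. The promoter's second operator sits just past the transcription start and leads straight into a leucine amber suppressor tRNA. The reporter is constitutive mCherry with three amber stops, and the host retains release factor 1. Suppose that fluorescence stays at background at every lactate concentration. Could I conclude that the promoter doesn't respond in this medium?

That inference assumes that making the transcript amounts to making a working product. Yet this transcript opens with regulatory sequence that has no place in the finished molecule. Whenever a readout requires such sequence to be removed, failure to mature and failure to transcribe can look identical.

In my case the operator becomes a 5′ extension on the tRNA. It's tempting to leave that to RNase P, since it removes natural leaders, but this promoter's extension can eliminate a leucine suppressor's activity altogether. The reason is unknown. So a flat line is what I should expect even from a promoter that induces perfectly, and I could end up rejecting a usable medium. Inserting a native tRNA leader wouldn't make a negative result any clearer, because that remedy is untested.

To get an interpretable answer, I need the transcript to shed the operator itself. I'll keep the operators in position and add a hammerhead ribozyme that cleaves immediately before nucleotide 1 of the tRNA, which is known to rescue this arrangement. Its 5′ arm will complement the tRNA's first several bases, and the junction will have no spare nucleotides. A constitutive suppressor will tell me whether the reporter can light up. Then I'll run the direct fusion, the ribozyme version and a catalytically dead version, each with and without lactate. If the promoter responds and cleavage is what's missing, only the active ribozyme should give inducible fluorescence.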